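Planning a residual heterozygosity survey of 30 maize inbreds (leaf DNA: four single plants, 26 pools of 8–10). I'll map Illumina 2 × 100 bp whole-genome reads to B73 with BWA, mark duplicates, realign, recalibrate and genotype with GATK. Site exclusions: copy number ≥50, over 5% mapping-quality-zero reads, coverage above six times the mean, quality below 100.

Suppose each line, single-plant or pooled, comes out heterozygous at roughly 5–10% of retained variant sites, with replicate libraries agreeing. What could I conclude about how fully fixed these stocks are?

If I imagine reporting these stocks as 5–10% unfixed and later finding them almost wholly homozygous, which step misled me? Replicate libraries would have exposed random sequencing errors or a contaminated preparation. They cannot expose alignment errors, because the same genome is mapped to the same reference each time.

Maize is full of duplicated sequence, and inbreds carry many copies that B73 lacks. Reads from such a copy land on its nearest B73 relative, so two homozygous loci that differ slightly appear as one heterozygous locus. Would my filters stop that? One extra copy gives about twice normal depth, well below the sixfold limit and nowhere near 50 copies. With only one match in B73, its reads map confidently, and the differences are real bases, so variant quality is high. Only one retained variant in ten or twenty needs to arise this way, which is entirely plausible in maize.

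Pooling could also mislead me, since plants fixed for different alleles look heterozygous together. But that cannot explain the four single plants. Their similarity to the pools, and the similarity across all 30 lines, suggests a shared technical floor. Real residual heterozygosity halves with each selfing, falling below 1% of the initially segregating loci after seven generations, and should vary with each stock's history.

So I could not conclude that the stocks are incompletely fixed. Most of the signal probably comes from collapsed paralogues, with true heterozygosity considerably lower and not yet measured. I would look for heterozygous calls that recur across unrelated lines or show excess depth and skewed allele ratios, then recount within single-copy regions at near-normal depth. Real residual heterozygosity should form long, line-specific blocks. Selfing a sequenced plant would settle doubtful sites, since true heterozygotes segregate 1:2:1 while fixed paralogues look heterozygous in every offspring.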